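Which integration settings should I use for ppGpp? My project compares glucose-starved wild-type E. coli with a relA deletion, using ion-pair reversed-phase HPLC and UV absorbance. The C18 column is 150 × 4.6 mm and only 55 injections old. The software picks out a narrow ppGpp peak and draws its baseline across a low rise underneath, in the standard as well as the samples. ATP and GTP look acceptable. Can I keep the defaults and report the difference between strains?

**Best answer:** Restore the peak and reinject before you report anything. Since the standard has that rise too, it is probably ppGpp that your software is discarding. There is no established correction factor.

Phosphate groups bind divalent metals, which seem to collect on these columns. The resulting split can appear less than a quarter of the way through a 250-injection life, while triphosphates remain passable.

Check that pH 8 is allowed, then give the column 20–30 mL of 50 mM EDTA at pH 8.0. Use 5% acetonitrile on either side, 20 mL before and 30 mL straight afterward, to keep EDTA away from strong organic solvent. Finish with your normal solvent cleaning and reload the pairing reagent until retention is steady.

The metal explanation is inferred, so compare your standard before and after. If it does not improve, look for column damage. If it does, make the treatment routine, starting at every 20–25 injections.

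Your mutant may still have too little ppGpp for C18. Add a comparably small amount to an extract, and if it disappears into the background, measure both strains by strong anion exchange.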